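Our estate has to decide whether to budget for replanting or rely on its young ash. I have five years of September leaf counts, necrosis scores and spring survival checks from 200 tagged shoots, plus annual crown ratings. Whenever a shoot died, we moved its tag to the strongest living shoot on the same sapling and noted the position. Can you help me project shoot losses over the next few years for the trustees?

A quick projection could promise recovery while the saplings are still losing their crowns. Moving tags to the strongest growth probably shifted your sample toward vigorous collar sprouts. These can show far less necrosis and next-spring mortality than ordinary shoots, even on badly diseased ash, so recorded losses could fall without any easing of the disease.

Start by flagging every annual record with more than 20 leaves, and calculate the flagged share each year. Check that threshold by graphing necrosis and death against leaf count and position within years, since the evidence behind it is slight.

Next, estimate yearly mortality separately for the two classes, using binomial models that allow for repeated records from each sapling. Project from the ordinary shoots, and show the pooled version only as a sensitivity check. Give the trustees the crown ratings and the number of saplings with no living branches as well, because those trees drop out of the branch figures.

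Do not budget on the assumption that sprouts will stay healthy. From now on, move tags only to ordinary branch shoots.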